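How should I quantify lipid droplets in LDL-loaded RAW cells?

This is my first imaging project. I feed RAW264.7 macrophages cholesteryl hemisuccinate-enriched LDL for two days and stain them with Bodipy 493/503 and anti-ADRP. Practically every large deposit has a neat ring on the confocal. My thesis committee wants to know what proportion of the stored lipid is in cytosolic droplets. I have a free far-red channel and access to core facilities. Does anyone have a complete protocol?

Put LAMP-2 in that free channel. With your particles, convincing ADRP rings can surround lipid that appears to be endolysosomal, so counting rings may put most of it in the wrong compartment. The ringed deposits themselves need testing for a lysosomal membrane.

1. Load for 24 to 48 hours alongside acetylated LDL, which makes true droplets, and native LDL as a baseline. Include serum, or native LDL will also load the cells heavily. Track viability, because the hemiester is toxic.
2. Stain the same cells for Bodipy, ADRP and LAMP-2.
3. Plot intensity across each deposit in one confocal slice. If LAMP-2 peaks flank the Bodipy core, call it an endolysosome, however good its ADRP ring looks. Pick a threshold at which the acetylated LDL droplets are negative.
4. Call a deposit a droplet only when it has ADRP and no LAMP-2 ring. Within each cell, sum the volume of each class and divide by total Bodipy volume. Give double-positive and unresolved structures their own columns.

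Then seek independent support. Electron microscopy should show a bilayer around dense contents in endolysosomes, but only a monolayer on droplets. Mass spectrometry of cholesteryl esters helps because LDL brings mostly linoleate, while hydrolysis and re-esterification favor oleate. Expect linoleate to remain dominant in trapped lipid and oleate to overtake it in droplets, judged against your own input and controls. A 96-hour chase without particles should deplete droplets substantially and leave trapped lipid behind. Trapped deposits also tend to be several times larger in cross section, although size is only a hint.

Other labs have had mixed results, so check this in your own hands. The evidence involves one cell line, high doses of one hemiester and separate ADRP and LAMP-2 stains, which leaves the double-positive fraction unmeasured. Without the extra stain, write "ADRP-decorated neutral lipid structures" and note that endolysosomes are likely but unconfirmed.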